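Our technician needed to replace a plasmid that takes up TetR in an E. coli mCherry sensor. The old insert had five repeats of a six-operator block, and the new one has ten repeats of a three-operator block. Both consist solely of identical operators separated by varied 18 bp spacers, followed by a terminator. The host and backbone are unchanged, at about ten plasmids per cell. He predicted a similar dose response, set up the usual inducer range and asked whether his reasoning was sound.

Most people would start by counting sites, and here that is right. Counting misleads when one array holds its operators inside intact promoters, because bare operators capture more TetR, raising leak and lowering both midpoint and fold induction. Neither of these inserts contains a promoter, and their spacing is the same. Multiplying repeats, operators per repeat and copy number gives 5 × 6 × 10 and 10 × 3 × 10, or 300 sites per cell each. He should go ahead with his usual titration and empty-backbone control.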